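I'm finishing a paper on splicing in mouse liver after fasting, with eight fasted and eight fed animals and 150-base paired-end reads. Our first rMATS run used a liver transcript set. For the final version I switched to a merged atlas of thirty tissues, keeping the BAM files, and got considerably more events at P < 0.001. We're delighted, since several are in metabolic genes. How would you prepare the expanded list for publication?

Your list grew while your reads stayed the same, and the added annotation comes largely from other tissues. rMATS constructs its candidate events from those transcripts, so even isoforms absent from liver generate new tests. Expect a mixture of real discoveries and nonexistent structures, the latter probably fed by reads from overlapping liver transcripts. P < 0.001 will not exclude them all.

Check that your liver set covers isoforms supported in either fed or fasted animals, and rerun if it needs extending. Then compare the outputs by coordinates, accepting reversed path labels, and tag atlas-only calls without deleting them.

Spend most of your effort proving both paths of each event. Look for each complete path in liver long reads or independent liver evidence. Where neither exists, combine all sixteen mice and require split reads over every defining junction. Count a cassette's two inclusion junctions separately.

Publish each annotation's unsupported fraction of significant calls across several read thresholds. These checks remain unvalidated as a filter, so test your headline metabolic events by RT-PCR.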